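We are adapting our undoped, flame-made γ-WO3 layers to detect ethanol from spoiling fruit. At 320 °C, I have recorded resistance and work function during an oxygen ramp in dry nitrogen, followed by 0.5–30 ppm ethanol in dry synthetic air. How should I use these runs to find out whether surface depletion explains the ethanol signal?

Give the ethanol run its own fit: ln(R/R_air) = Δφ/(mkT), using kT = 51 meV. Your oxygen ramp may be unusable as a band-bending standard, because on this material R can vary non-monotonically with φ, perhaps owing to molecularly adsorbed oxygen. That evidence is slim, so check whether both climb reversibly with oxygen and ln R is linear in φ. If not, leave the ramp unfitted. Should ethanol give a straight line, trust that slope more. An m near one is compatible with depletion control, without proving constant electron affinity.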